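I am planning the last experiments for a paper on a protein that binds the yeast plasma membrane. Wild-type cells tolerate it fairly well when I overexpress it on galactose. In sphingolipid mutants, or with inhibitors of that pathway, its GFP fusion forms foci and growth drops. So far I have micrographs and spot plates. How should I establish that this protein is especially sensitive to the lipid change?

The customary comparison is with empty vector, soluble GFP or a mutant that binds poorly, and it overstates specificity because none of these puts much load on membrane trafficking. When sphingolipid synthesis is disrupted, merely anchoring GFP to the plasma membrane can produce foci and toxicity. That effect could be as large as yours, so you need an inert protein with the same destination.

1. Fuse the last nine residues of Ras2 or Ste18 to the very end of GFP's C terminus, where they can be lipidated. Ideally, build both, as their delivery routes may differ.

2. Put your protein, anchored GFP, soluble GFP and a binding-impaired mutant in the same vector under the same promoter.

3. In untreated wild type, check that anchored GFP sits at the plasma membrane, does no harm and accumulates to about your protein's level.

4. Give every construct every mutation and inhibitor. Choose doses that leave soluble GFP cells growing well. Begin low, since even 1 µM myriocin or 5 µM fumonisin B1 can have strong construct-dependent effects on galactose.

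5. Count cells with foci at about six hours of induction, and read growth at about three days. Analyze these separately, since abundant foci can come with little toxicity.

6. Divide perturbed growth by unperturbed growth for each construct, then compare your protein's ratio with that of anchored GFP.

Similar responses indicate a general defect in handling membrane-targeted proteins, and the foci then cannot support specific aggregation or lipid recognition. If your protein responds more strongly, only the excess is potentially specific. Should you publish without the anchored control, say that any abundant membrane-targeted protein might act alike.

This approach rests on imaging and qualitative spot assays in overexpressing yeast. Matching phenotypes do not prove one mechanism, and claims about oxidative stress, lifespan or neurons would need their own comparisons.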